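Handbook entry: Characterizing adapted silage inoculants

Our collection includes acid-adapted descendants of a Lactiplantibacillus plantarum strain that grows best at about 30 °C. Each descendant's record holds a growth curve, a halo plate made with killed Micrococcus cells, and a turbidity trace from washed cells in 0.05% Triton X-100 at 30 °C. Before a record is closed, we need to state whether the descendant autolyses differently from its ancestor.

Every lysis trace on file was collected in detergent. Triton permeabilizes the membrane and can make different strains look alike, and halos can miss the same difference. Because plain buffer at 30 °C may produce hardly any lysis, the record also needs a warmer, detergent-free comparison.

1. Grow at least three independent cultures of ancestor and descendant to an OD600 near 0.6, so that growth stage is matched.
2. Spin at 5,000 × g for 15 minutes at 4 °C. Wash once in 50 mM potassium phosphate, pH 7.0, and resuspend in it to about 0.7. Removing the medium halts growth.
3. Divide every suspension among plain buffer at 30 °C, plain buffer at 37 °C, and 0.05% Triton at each temperature, using one plate per temperature. **Plain buffer at 37 °C is a main comparison**, because warming can speed lysis without detergent masking. When wells are scarce, sacrifice heat-killed controls first and keep the 37 °C pair.
4. Record OD600 every 15 minutes. Continue longer if little happens, since two flat traces say little about a difference.
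5. Subtract blanks and calculate percentage lysis as 100 × (1 − ODt/OD0), where OD0 is the starting reading and ODt the later one. This adjusts for starting density.
6. Compare strains within each condition against the spread among cultures, and repeat on another day to check reproducibility.
7. Read the conditions together. A gap confined to plain buffer, with equal halos, suggests a membrane-related change. One that survives Triton points toward hydrolases or the wall.
8. Test intermediate isolates under the discriminating condition, then restore the candidate gene, because adapted lines can carry several mutations.

This design rests on one lactococcal strain family, and the membrane explanation is unproven. Check in your own traces that 37 °C increases lysis, and test silage separately before claiming an effect there.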